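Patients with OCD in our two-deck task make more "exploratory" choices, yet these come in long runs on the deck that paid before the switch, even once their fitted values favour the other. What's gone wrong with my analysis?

Most likely your analysis is labelling perseveration as exploration. If "exploratory" means choosing the deck with the lower fitted value, staying with the old winner counts just as much as trying something new. Values adapt quickly after a switch while habit can linger for dozens of trials, so stronger habit alone can raise your score, even if you keep only trials after the values cross. Long runs on the previously rewarded deck suggest sticking, which a model with only a learning rate and temperature tends to absorb as noise.

The quickest check is to split those choices by direction, towards each person's old favourite or the other deck, and into stays and switches, then plot each by trials since reversal for both groups. Perseveration predicts an excess confined to the old favourite after reversal. Exploration should look more like brief departures from the favoured deck, and should also show on the plateau before reversal, where habit and value agree.

Refit with a decaying trace of past choices, estimating its decay rate, since a bonus for repeating the last choice misses slow habits. Fit hierarchically, allowing the group means to differ, and see whether any temperature difference survives. Don't simply relabel using the new values, since sticky choices will still count as lower-value ones.

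The other serious candidate is that the fitted values are wrong. If patients learn slowly from losses, a single learning rate can make the values cross while they still believe the old deck is better. Try separate rates for positive and negative prediction errors, both with and without the trace, because each can mimic the other and separate rates alone won't remove habit. Also plot a few patients' values against their outcomes to check that your code isn't resetting values at the switch, before anyone could know it had happened.

To choose between models, simulate from each and see which reproduces the run lengths and reversal curves, then check that you can recover its parameters. These checks aren't a validated correction, so confirm that they distinguish simulated groups differing only in habit or only in randomness. If the task can't separate them, report perseverative errors per reversal and win-stay and lose-shift rates, counting the first old-deck choices after a reversal separately because they are unavoidable. Call your score a lower-value choice rate and describe the result as persistence after reversal, which may well be your real finding.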